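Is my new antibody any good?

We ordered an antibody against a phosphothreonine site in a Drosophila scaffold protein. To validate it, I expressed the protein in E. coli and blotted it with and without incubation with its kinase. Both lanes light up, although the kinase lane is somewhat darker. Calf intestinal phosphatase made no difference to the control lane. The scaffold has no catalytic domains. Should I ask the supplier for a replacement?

Protein from E. coli can already carry phosphate on serine, threonine and tyrosine, because the bacterium has kinases of its own. That phosphate can also withstand phosphatase, so your result doesn't yet show that the antibody is bad. How frequently this happens isn't established, so test your material.

Most importantly, send untreated and kinase-treated aliquots of the same preparation for mass spectrometry, allowing phosphorylation on all three residues and analysing any separate bands individually. If your site is occupied in the untreated sample, your negative control wasn't negative. If its peptide isn't covered, the question stays open. If only the unmodified peptide turns up there, while the phosphorylated form is readily detected after the reaction, cross-reactivity becomes more likely.

You can also try lambda phosphatase and reblot. Fading supports real phosphate, but removal may be incomplete. Remove or inhibit it before any kinase reaction.

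To measure what your kinase contributes, keep to one batch, divide each unsaturated signal by the scaffold loaded, and subtract the no-kinase value from the full-reaction value. Trust only a repeatable gain that disappears without ATP or with inactive kinase.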